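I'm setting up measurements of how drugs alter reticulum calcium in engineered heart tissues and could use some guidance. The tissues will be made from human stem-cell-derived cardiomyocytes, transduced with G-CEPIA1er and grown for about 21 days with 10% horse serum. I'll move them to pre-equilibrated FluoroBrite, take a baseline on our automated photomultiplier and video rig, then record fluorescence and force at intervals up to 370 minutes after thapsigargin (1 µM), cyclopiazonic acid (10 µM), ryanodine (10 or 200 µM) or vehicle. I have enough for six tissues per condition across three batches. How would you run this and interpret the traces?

I would run this as a paired time course, normalising each tissue to its own baseline and comparing it with vehicle at the same time point. Use diastolic fluorescence as the index of store calcium, and analyse the dip with each beat separately. G-CEPIA1er dims as luminal calcium falls.

Put two tissues from each batch in every condition, match the solvent, and let force stabilise in FluoroBrite before taking the baseline. Maintain temperature, humidity and CO2, and pace at a fixed rate if possible. Record briefly, about every 10 minutes for the first hour and every 30 to 60 minutes afterwards, at fixed gain. Subtract background from untransduced tissues before normalising, and include batch in the analysis.

Thapsigargin should progressively lower diastolic fluorescence and shrink the dips as SERCA inhibition empties the store. Cyclopiazonic acid should act similarly, though perhaps less completely, and is reversible on washout. Ryanodine at 10 µM tends to hold channels partly open, which should drain the store. At 200 µM it favours channel block, so the dips should shrink while store calcium may be preserved or rise, possibly after an early fall as the drug penetrates. Force may persist despite depletion, because these immature cells rely heavily on calcium entering across the surface membrane.

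Bleaching and rundown over six hours are largely shared with vehicle, so that comparison handles them. Movement is different, because the drugs change contraction, and contraction can itself alter the light collected. Diastolic readings largely avoid this, provided resting length on the video is stable. Before interpreting the dips as calcium release, confirm that they persist in a few tissues immobilised with a myosin inhibitor compatible with blue light.

Report changes as relative fluorescence, since the sensor's response is not linear with calcium concentration.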